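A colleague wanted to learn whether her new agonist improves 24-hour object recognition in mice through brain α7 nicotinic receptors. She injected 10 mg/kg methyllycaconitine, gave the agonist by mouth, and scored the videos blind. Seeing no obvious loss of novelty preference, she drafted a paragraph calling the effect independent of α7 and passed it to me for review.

Most people would reach for methyllycaconitine (MLA) first, and I was wrong to tell her it was a strong test. Her dose may leave about 85% of brain α7 receptors unoccupied, while some agonists need fewer than a fifth. Her paragraph should say that brain blockade was unverified and α7 remains possible.

The repeat needs a blocker chosen for its measured occupancy. NS-6740 can occupy virtually the whole pool. Still, the MLA estimate is weakly documented and MLA does work in some laboratories, so she should assay both. That means dosing about four additional mice per condition on her schedule, measuring specific α7 radioligand binding in forebrain, and taking the percentage reduction from vehicle as occupancy.

Once NS-6740 proves to silence her agonist's α7 currents without affecting its other targets, she should inject 10 mg/kg subcutaneously, give a low, reliable agonist dose 10 minutes later, and train 30 minutes after that. If the blocker also stops a known α7 agonist, and alone affects neither memory nor exploration, a lost improvement would implicate α7.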